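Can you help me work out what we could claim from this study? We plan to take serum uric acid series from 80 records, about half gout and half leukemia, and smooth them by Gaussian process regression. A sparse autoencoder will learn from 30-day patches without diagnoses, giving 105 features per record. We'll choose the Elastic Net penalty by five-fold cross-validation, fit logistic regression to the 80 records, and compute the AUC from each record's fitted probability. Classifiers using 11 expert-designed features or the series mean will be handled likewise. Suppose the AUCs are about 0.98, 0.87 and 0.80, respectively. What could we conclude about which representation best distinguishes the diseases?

Logistic regression chooses weights to separate the records it is given, so its fitted probabilities reflect chance patterns as well as real ones. With 105 features and 80 records, an unpenalized model could usually separate even random labels perfectly. Elastic Net restrains this, but your cross-validation only selects the penalty, and the AUC still comes from the records used for fitting. Learning the features without diagnoses doesn't protect that step.

The inflation is also unequal. It should be negligible for the series mean, moderate for 11 features and potentially large for 105, enough to erase or reverse the 0.11 lead.

You therefore couldn't conclude which representation is best. The mean's 0.80 suggests that uric acid carries real information, but overfitting alone could produce this ranking.

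Use repeated nested cross-validation with identical outer folds for all three representations, learning features and tuning penalties within the training folds. Then compare held-out AUCs with intervals on their paired differences, bearing in mind that 80 records may not resolve a small advantage.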